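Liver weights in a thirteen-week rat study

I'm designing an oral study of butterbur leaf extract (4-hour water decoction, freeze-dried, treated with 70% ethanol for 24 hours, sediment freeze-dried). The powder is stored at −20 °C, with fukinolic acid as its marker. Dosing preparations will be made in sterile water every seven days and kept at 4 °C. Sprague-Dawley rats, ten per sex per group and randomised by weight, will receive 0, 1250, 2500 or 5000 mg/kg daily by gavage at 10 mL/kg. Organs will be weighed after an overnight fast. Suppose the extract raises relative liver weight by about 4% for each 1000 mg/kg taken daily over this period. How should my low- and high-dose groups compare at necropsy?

Relative liver weight should be about 5% above control at 1250 mg/kg and about 20% above at 5000 mg/kg. The high-dose mean should thus exceed the low-dose mean by about 14%. For illustration, if control livers are 2.60% of body weight, expect roughly 2.73% and 3.12%.

Those figures assume the preparations keep their strength for a week. The material has already been through four hours of hot-water extraction, so what remains is unlikely to deteriorate much in sterile water at 4 °C or during a few hours of dosing at room temperature. Even a 10% loss across the preparations would only reduce the increases to 4.5% and 18%, leaving the comparison essentially unchanged.

With a typical between-animal variation of roughly 7–10% and ten rats per sex per group, the high dose should separate clearly from control and will probably separate from the low dose. The low-dose increase may well miss statistical significance by itself. Analyse the sexes separately, and expect a rising trend, with the middle group about 10% above control.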